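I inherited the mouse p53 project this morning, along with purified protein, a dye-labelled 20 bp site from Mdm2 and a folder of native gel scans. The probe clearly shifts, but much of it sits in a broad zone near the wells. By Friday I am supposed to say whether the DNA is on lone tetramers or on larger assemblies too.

Those scans cannot give me sizes, but SDS-PAGE can. Although glutaraldehyde reacts poorly with duplexes, mildly fixed p53 keeps some probe through the run, so one lane can answer both questions.

I'll bind for 15 minutes at 25°C, fix with 0.025% fresh glutaraldehyde for 20 minutes, and run the sample unheated on a 4–12% SDS gel at 4°C. Then I'll scan, stain and overlay. Dye around 260 kDa means loaded tetramers, and dye on higher rungs means larger carriers. Stain alone won't do, because p53 also forms ladders without DNA.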